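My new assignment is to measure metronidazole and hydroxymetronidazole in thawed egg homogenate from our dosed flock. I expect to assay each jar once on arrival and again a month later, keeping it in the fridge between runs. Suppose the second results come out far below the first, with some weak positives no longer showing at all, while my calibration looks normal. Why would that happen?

I should expect it. A month's refrigeration typically strips this material of over half the drug and around three quarters of the metabolite, and traces can become undetectable. The reason is unsettled: the egg's own chemistry might break them down, or spoilage microbes picked up during mixing might. My repeat assay couldn't tell those apart. From a jar chilled that long, I'd read a positive as a floor and a negative as undecided. Either way, both compounds last a month at −20 °C, so I'll freeze aliquots promptly and finish both runs within that time.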